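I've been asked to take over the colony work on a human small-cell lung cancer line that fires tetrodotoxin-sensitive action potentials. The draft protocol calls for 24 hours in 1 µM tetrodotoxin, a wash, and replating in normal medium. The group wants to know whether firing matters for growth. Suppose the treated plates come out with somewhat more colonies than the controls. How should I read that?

A colony appears when a cell survives replating and then keeps dividing for many days. Under this protocol, all of that happens after a reversible blocker has been removed. Extra colonies would tell me about cells recovering from exposure, and I couldn't take them to mean that silence favours growth.

There is reason to worry about the direction, too. In excitable mouse small-cell lung cancer cells, this schedule can increase colonies although constant block reduces them. Rebound firing is one candidate cause, and hardier cells at replating is another. The increase hasn't been established in human cells, so for my line it is a risk that I need to test.

First, I'll set up three arms: vehicle, one day of drug followed by drug-free medium, and drug throughout.

Second, I'll wash them all identically, return the third arm to 1 µM tetrodotoxin immediately, and seed equal viable numbers. That keeps handling from explaining a difference.

Third, I'll treat a non-excitable line in parallel. It shouldn't respond, and if it does I'll suspect something other than firing.

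Fourth, I'll keep the drug in the third arm at every feed until colonies are countable. Ten days suits mouse lines, but mine may need longer. I won't substitute a three-day viability test, which could miss suppression.

Finally, I'll compare each drug arm with vehicle. If maintained block lowers the count while washout matches or exceeds vehicle, firing supports growth and pretreatment can't stand in for inhibition. If both lower it equally, pretreatment may be adequate over this duration. If neither changes it, I'll confirm that the cells fire under these culture conditions and that our drug stock stops them.

I'll describe any increase on the original protocol as an effect of exposure and withdrawal, and let the maintained arm decide whether growth needs firing.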